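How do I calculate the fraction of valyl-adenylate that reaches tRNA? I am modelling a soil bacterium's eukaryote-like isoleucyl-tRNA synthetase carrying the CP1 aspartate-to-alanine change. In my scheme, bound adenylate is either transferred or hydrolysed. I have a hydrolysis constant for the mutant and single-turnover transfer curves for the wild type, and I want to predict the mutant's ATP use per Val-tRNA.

The usual shortcut is to borrow the wild-type transfer constant, which risks underestimating ATP use. Despite its distance from the synthetic site, this mutation can slow charging and transfer roughly threefold. Normal transfer in the *E. coli* mutant offers no guarantee for yours.

Your transferred fraction is k(transfer)/[k(transfer) + k(hydrolysis)], and ATP use is its reciprocal, so threefold slower transfer triples the ATP wasted per product. Explore the model at one third of the wild-type rate. Because that guess comes from a single orthologue, measure the mutant's single-turnover valine transfer before reporting a prediction.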